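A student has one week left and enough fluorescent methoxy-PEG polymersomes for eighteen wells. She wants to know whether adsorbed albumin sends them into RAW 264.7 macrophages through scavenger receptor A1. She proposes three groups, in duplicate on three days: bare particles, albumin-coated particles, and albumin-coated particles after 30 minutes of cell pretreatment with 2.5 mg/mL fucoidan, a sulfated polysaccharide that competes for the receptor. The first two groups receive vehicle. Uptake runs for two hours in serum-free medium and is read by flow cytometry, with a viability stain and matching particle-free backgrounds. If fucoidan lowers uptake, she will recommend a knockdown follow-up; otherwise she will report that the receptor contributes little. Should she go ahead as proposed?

Her decision rule works only if fucoidan acts on the cells and leaves the particles alone, so consider whether it might do otherwise. At 2.5 mg/mL it is well above the roughly 0.1 mg/mL commonly used to block scavenger receptors. No wash is described, and in serum-free medium it would probably be the most abundant macromolecule the particles meet. It could associate with their surface, bind or displace albumin, or promote clumping. Since fucoidan is itself a receptor ligand, particles carrying it might enter macrophages more readily. Unchanged or increased uptake could then hide real inhibition, and she would wrongly dismiss the receptor.

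Against that, PEG resists adsorption, and albumin and fucoidan are both negatively charged overall. But her hypothesis already requires this surface to adsorb a protein, and albumin has positive patches that can bind sulfated polymers. I think simple competition is still likelier, but interference is a real risk at this dose, and her three groups cannot reveal it. Even a decrease would be ambiguous, because fucoidan might reduce uptake of bare particles just as much, with albumin playing no part.

Other objections matter less. The viability stain and particle-free backgrounds cover toxicity and autofluorescence. Fucoidan also blocks other receptors, but the knockdown would resolve that. Duplicate wells mostly measure pipetting variation, while the separate days provide the replication, so those wells can be put to better use.

She should change the layout before going ahead. On each of the three days, she should run bare and albumin-coated particles with vehicle, 0.1 mg/mL fucoidan and 2.5 mg/mL fucoidan, in single wells. That still uses eighteen.

If albumin raises uptake and fucoidan removes that increase while sparing bare particles, the knockdown is justified. If both fall in proportion, the sensitive route is probably not specific to albumin. If fucoidan raises uptake of either particle, she should treat that dose as uninterpretable. Only if neither dose changes either particle's uptake should she report that the receptor appears to contribute little under these conditions.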